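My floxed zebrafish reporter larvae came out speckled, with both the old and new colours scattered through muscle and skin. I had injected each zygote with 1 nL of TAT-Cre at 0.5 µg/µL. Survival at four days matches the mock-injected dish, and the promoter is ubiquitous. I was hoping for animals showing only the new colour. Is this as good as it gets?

No, you should double the dose. You gave 0.5 ng, which typically produces mosaics, probably because injected protein is never replenished and some lineages escape. Load 1 µg/µL and inject 1 nL into the cell to deliver 1 ng. Expect roughly two thirds of carriers to be healthy and fully switched. If unsure, lean towards 2 ng, since too little is the main risk, though 10 ng is clearly toxic. Lots may vary, so confirm at four days that the old colour is gone and that health still matches your controls.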